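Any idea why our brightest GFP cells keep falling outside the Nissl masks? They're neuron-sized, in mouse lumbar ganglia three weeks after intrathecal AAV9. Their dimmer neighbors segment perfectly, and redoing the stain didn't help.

My best bet is that those neurons are stressed by GFP overexpression. High AAV transgene loads can injure DRG neurons and deplete or disperse the ribosomal RNA that Nissl stains label, leaving the cell too pale to segment. That would explain why dimmer neighbors are fine and restaining didn't help. The mechanism isn't settled, and immune responses or the vector lot could contribute.

The other candidate is processing. Bleed-through or saturation can push bright cells past an upper intensity cutoff, while unmixing can subtract their Nissl signal. Look at about twenty missed cells in the raw Nissl channel alone. If they look normal or unusually bright, image sequentially without saturation, check a GFP-only section, and adjust the segmentation. Absent staining, or pale centers with a rim of Nissl and off-center nuclei, points to injury.

To confirm, stain spare sections for ATF3, Iba1 and DAPI alongside vehicle or uninjected ganglia. Look for nuclear ATF3 in the brightest cells, macrophages around them, and tight clusters of small nuclei where neurons may have died. Compare neuron counts too, and score neighboring H&E sections blind.

Meanwhile, add the missed neurons by hand, since dropping them underestimates transduction. Overlay the masks on unsaturated GFP images and add cells with neuronal shape and a visible nucleus to both the positive and total counts. Report the percentage with and without them, and describe it as a percentage of surviving neurons if you find lesions. Segmenting on beta-III tubulin is another option, though injury can weaken other markers too, particularly NeuN. If the cells are injured, try three- and tenfold lower doses or a weaker promoter next time.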